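Collagen imaging is meant to show how much scar coats electrodes taken from the brain. It also detects pia, a normal collagen-containing membrane that can peel off onto the device, so healthy tissue gets scored as fibrosis.

Anti-CD4 antibody is meant to remove helper T cells, testing whether they restrain a tumor. Yet it can itself slow one mouse myeloma, probably because that tumor also bears CD4, making protective cells seem unnecessary. Both methods equate a molecule with a single population.

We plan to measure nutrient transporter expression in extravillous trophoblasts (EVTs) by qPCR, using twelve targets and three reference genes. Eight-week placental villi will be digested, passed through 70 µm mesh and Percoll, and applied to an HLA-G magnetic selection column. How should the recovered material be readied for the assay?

Again, one molecule stands for an identity, so anything collected alongside the target contributes under the wrong name.

| Marker | Intended | Also included | Error |
|---|---|---|---|
| Collagen | Scar | Pia | Fibrosis overstated |
| CD4 | Helper cells | Probably tumor | Protection hidden |
| HLA-G | EVTs | Syncytiotrophoblast | Syncytial transporters assigned to EVTs |

**What to know.** Digestion breaks the syncytiotrophoblast covering the villi into multinucleated fragments about 25–80 µm wide. These remain after straining, Percoll and selection. They stain weakly for HLA-G, but the roles of binding and trapping are unsettled.

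**What to do.** View a Hoechst-stained aliquot under the microscope, then separate fragments from the smaller, single-nucleus EVTs by micropipette before lysis. If there are too many to pick, try a mesh near 20 µm. Filtration is unvalidated, so recount afterwards for both remaining fragments and lost EVTs.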